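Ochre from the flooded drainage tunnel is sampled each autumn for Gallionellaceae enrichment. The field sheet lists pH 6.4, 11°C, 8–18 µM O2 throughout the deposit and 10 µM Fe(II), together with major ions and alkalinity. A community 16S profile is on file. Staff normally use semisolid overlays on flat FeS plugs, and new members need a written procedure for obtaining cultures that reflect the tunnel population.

Oxygen stays at 8–18 µM throughout this deposit, below the roughly 25 µM limit under which semisolid tubes remain a sensible choice. Their growth zone holds around 10–30 µM O2 and several micromolar Fe(II). That becomes a problem for mats living at about 60–150 µM O2 with abundant iron, where liquid medium and an FeS-free landing shelf fit better. The tunnel has no such mismatch, so follow the normal procedure.

1. Prepare mineral medium with ammonium and phosphate, keeping its salts near those on the field sheet so that cells meet familiar water.
2. Blend FeS suspension with an equal volume of medium, add 1.3% agarose and autoclave. Set about 1 mL flat in each 10 mL screw-cap tube to provide a slow iron supply.
3. Autoclave more medium with 0.15% low-melting agarose. Once it is lukewarm, add sterile vitamins, trace metals and bicarbonate, and adjust to pH 6.4 with CO2. Late addition protects the vitamins and buffer from heat.
4. Layer about 5 mL onto each plug, cap with air inside and stand overnight. Opposing gradients develop, and the gel will keep cells from falling onto the FeS.
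5. Dilute the ochre in tenfold steps and release about 10 µL per tube while drawing the tip up through the overlay. This seeds every depth.
6. Reserve uninoculated tubes, since chemical oxidation also produces color. Profile one with a microelectrode to confirm that tunnel oxygen levels occur in the gel.
7. Store the tubes in the dark at 11°C and inspect weekly, because cold cultures can be slow. Examine any compact orange band for cells.
8. Estimate Gallionellaceae relative to all bacterial 16S copies by qPCR, and serially dilute the best band several times. Test for heterotrophs, which may persist on agarose.
9. Compare the final cultures with the profile on file, because any enrichment can favor a minor lineage.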